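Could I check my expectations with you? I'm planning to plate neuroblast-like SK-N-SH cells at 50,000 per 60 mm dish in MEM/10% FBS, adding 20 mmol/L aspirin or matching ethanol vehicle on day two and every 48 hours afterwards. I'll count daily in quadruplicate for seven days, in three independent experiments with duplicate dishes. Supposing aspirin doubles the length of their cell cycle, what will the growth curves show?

The 20 mmol/L jumps out at me. That's 3.6 mg/mL, roughly ten times the salicylate concentration reached in plasma during high-dose therapy. Would the cells merely cycle more slowly in that, or would they die?

If slowing were the only effect, the curves would overlap until day two and then separate, with the aspirin curve having half the slope on a log plot. While controls increased eightfold, treated cells would increase about 2.8-fold.

But I don't expect that here. Days at this concentration should impair mitochondrial function and cause substantial cell death. You're also adding 20 mmol/L of acid to medium with only about 26 mmol/L bicarbonate, so the pH will fall sharply unless you neutralise it, and hydrolysis will release more acid. The ethanol control shares neither insult. Even a 1 mol/L stock would bring in 2% ethanol, which could slow the controls too.

I'd therefore expect treated counts to stall and probably fall within a few days of dosing, with cells rounding and detaching. Counts reflect division minus loss, so you couldn't recover a doubled cycle length from that curve.

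Check whether you meant 2 mmol/L. I'd pilot roughly 0.5 to 5 mmol/L in pH-matched medium with low ethanol, scoring viability in both attached and floating cells. Then use a dose that leaves them alive, and confirm slower cycling by time-lapse imaging or cumulative EdU labelling.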